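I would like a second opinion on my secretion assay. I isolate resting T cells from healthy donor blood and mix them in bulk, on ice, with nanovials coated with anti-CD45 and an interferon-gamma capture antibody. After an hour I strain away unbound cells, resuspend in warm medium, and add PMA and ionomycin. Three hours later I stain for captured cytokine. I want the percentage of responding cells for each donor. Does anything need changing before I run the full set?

Each nanovial's signal is the cytokine it captures from the moment it first meets the cell suspension. When cells arrive already secreting, as plasma cells do, product released during crowded loading can mark other cells' nanovials, even on ice. Those experiments call for a soluble blocking antibody during loading, washed away before warming.

Your cells are resting and receive their stimulus only after loading and straining. They have essentially no interferon-gamma to spread during mixing, so go ahead without a blocker.

Load on ice for the hour, rinse off free cells on a 20 µm strainer, and recover the nanovials into warm medium. Stimulate for your planned three hours, which gives the cells time to begin making cytokine. Then chill, wash, and stain for interferon-gamma, CD3 and viability.

Include an unstimulated tube for each donor to set the positive gate, and inspect empty nanovials in the stimulated tube as a routine background check. Report the positive percentage among nanovials holding one live T cell, subtracting the matching unstimulated percentage.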